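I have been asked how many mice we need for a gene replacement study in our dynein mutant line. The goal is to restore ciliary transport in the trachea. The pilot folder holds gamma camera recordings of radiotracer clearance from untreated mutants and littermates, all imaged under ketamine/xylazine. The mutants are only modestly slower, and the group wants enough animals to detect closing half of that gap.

I cannot size the study from that gap. Exhaled air can sustain roughly four-fifths of normal clearance with motionless cilia. It adds little when cilia work, so I cannot subtract it either.

I need a fresh pilot: euthanize both genotypes, immediately deposit tracer, and image them horizontal at 37°C. Initial clearance slopes will supply my effect size and variance. Complete immotility should give a deficit approaching 100%.

Since laboratories report mixed results, I will first confirm that littermates keep most of their live rate and known immotile animals clear almost nothing.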